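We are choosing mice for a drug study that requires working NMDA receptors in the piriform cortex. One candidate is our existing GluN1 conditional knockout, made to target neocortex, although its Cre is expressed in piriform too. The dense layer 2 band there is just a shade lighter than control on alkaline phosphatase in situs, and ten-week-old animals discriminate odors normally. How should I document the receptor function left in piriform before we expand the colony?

Hold off on breeding until you know what fraction of piriform neurons have NMDA currents. Cre deletes cell by cell, and a nonlinear stain in a dense band can stay dark when many cells have lost the transcript. The rest may be enough for odor discrimination. Losing about half is plausible, though that estimate comes from scant hippocampal evidence and cannot predict your line.

First, use a reporter cross to choose recording sites. It can exaggerate deletion, because one recombination switches it on while two are needed to remove GluN1. Sample layers 2 and 3 separately in several ten-week-old knockouts and floxed controls.

Second, decide on precision. You need approximately 3.84p(1−p)/d² independent cells for an expected negative fraction p and a 95% margin d. Assuming one half, 24 cells give about twenty percentage points either way, and 96 give ten.

Third, bathe slices in magnesium-free solution with 15 µM glycine and GABA receptor antagonists. Clamp each neuron near −77 mV and record its spontaneous excitatory events.

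Fourth, give every cell its own verdict. This is the essential step, since a group mean could look the same whether half the cells lost everything or all lost half. Add 20 µM NBQX to remove AMPA currents. If slow events continue and 50 µM D-AP5 abolishes them, the cell is positive. If there were only fast events and NBQX eliminates them, it is negative.

Fifth, validate the calls. Practically all control neurons must be positive, and a cell that was silent before the drugs cannot be called negative. The twenty largest events in two minutes of baseline should have quicker rise and decay in negative cells.

Finally, report negatives over cells tested for each layer, with the number of mice and an exact binomial interval, allowing for clustering by mouse. Base your choice of line on that result, remembering that it describes synaptic receptors. List odor discrimination separately as preserved performance.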